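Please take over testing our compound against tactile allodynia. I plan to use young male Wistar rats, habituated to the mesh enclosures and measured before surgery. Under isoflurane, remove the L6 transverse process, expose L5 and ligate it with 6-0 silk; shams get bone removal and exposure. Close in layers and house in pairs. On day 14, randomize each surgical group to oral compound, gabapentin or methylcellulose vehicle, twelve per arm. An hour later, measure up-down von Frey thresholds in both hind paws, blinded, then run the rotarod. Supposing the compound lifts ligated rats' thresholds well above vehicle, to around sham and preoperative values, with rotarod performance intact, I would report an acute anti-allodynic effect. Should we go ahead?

A higher withdrawal threshold can mean either less hypersensitivity or a rat less able to respond, so sedation and weakness are my first concerns. The rotarod follows directly after von Frey testing, at roughly the same drug exposure, and the claim depends on performance staying intact. The opposite paw and compound-treated shams also give a chance to see general numbness. Running the rotarod last keeps exercise stress from affecting the thresholds.

Next I wonder whether the shams are a fair benchmark. Removing the L6 transverse process and exposing L5 can irritate the nerve, lowering sham thresholds and making recovery to that level look too impressive. However, matching the bone removal is what isolates the ligation, and the preoperative values would reveal a substantial sham effect. The decisive comparison is also between ligated rats given compound and those given vehicle, which share surgery, gavage, growth and testing history.

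There is no day-14 measurement before dosing, so could failed ligations masquerade as relief? Randomization after surgery makes it unlikely that enough would collect in one arm of twelve to produce near-normal thresholds. The vehicle arms will establish whether allodynia developed, while gabapentin shows whether the assay can detect relief. Ligating L5 alone is an accepted model, and hypersensitivity should be well established by two weeks.

Normal thresholds may sit near the top of the filament range, which would limit a claim of complete reversal or entirely unchanged normal sensation. That ceiling would not create a large separation from vehicle, though. Similarly, testing at one hour could miss a slowly absorbed compound, but would not undermine a positive result described as acute.

I would go ahead as planned. If the results come out as described, I am fairly confident that the risk of a motor or surgical artifact is low, and that an acute anti-allodynic effect in young male rats is the right reading.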